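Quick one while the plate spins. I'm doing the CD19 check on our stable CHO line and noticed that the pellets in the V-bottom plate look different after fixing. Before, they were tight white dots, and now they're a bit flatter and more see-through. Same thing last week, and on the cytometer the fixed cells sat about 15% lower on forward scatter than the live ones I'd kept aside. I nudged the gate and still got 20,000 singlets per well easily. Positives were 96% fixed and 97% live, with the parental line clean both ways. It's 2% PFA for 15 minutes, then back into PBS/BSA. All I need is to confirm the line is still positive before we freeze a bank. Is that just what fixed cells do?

Yes, that's just what fixed cells do. PFA changes how they scatter light and pack together, so flatter, more translucent pellets and a 15% drop in forward scatter are normal. Nudging the gate was the right thing to do.

With 96% positive fixed, 97% live and a clean parental control, you have confirmed that the line is still CD19 positive. Keep the protocol as it is and go ahead with the bank.

Fixed pellets can be a little looser, so remove the supernatant gently when this spin finishes.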